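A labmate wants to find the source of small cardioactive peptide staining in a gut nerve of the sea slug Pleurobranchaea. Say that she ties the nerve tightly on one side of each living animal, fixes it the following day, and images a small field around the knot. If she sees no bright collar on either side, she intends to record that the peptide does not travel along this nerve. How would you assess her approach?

The overnight interval stands out, especially with a bright collar as the only accepted signal. In a tied molluscan nerve, peptide staining can take days to change, and the change can be fading on the side separated from the cell bodies, with no visible buildup. Whether her nerve behaves this way is unknown, so her design should be able to catch either outcome.

She should fix one group at three days and another later, keeping the opposite nerve intact. After staining the pairs together, she should image longer stretches at identical settings and compare mean intensity on each side of the knot with the intact nerve.

If one side dims, she should backfill toward the other. If one brightens, she should backfill toward that side. No change calls for trying a longer wait, while dimming on both sides raises injury or mixed origins and leaves the decision to backfills.

A missing collar after one night would not justify her statement. She should extend the schedule and assign the source from cell bodies carrying both tracer and peptide stain, examining several preparations.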